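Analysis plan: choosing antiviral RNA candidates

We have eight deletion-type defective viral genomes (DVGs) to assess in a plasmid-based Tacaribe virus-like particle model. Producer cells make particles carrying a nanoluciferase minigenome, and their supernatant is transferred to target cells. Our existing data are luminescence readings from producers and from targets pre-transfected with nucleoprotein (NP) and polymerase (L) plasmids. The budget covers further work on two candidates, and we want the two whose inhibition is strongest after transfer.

Candidates will be ranked on new readings from untransfected targets. Extra NP and L brighten the signal but can largely hide inhibition, even when less minigenome has been packaged, probably by relieving competition for replication machinery. Ranking on the existing readings could therefore discard our best inhibitors.

1. We will titrate the producer plasmids to obtain a strong signal with limiting NP and L, confirming that halving both clearly lowers it.
2. We will use a minigenome near natural segment length, encoding nanoluciferase, glycoprotein and matrix protein. A short minigenome can miss inhibition by longer DVGs.
3. Each independent run will include producers without DVG and producers without L. At 72 hours, every supernatant will be split between untransfected targets and targets given NP and L. Both will be read 72 hours later.
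4. We will accept a run if the no-DVG signal in untransfected targets clearly exceeds the no-L background and falls when the supernatant is diluted. If helpers prove indispensable, we will scale their doses to well area, titrate them and repeat the dilution check before calling any candidate inactive.
5. Within each run and target condition, we will calculate R = signal with DVG / signal without DVG. An R below one in untransfected targets and near one in supplemented targets will indicate masking.
6. We will advance the two candidates with the lowest geometric mean R in untransfected targets, provided both inhibit reproducibly.
7. We will quantify minigenome and DVG RNA in the released particles. A low R can reflect reduced delivery, continued competition or both, so any claim about mechanism will require a further comparison at matched minigenome input.

Evidence for masking is limited to one system, helper dose and time point, and lower doses are untested. The paired target conditions will show whether it affects our ranking.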